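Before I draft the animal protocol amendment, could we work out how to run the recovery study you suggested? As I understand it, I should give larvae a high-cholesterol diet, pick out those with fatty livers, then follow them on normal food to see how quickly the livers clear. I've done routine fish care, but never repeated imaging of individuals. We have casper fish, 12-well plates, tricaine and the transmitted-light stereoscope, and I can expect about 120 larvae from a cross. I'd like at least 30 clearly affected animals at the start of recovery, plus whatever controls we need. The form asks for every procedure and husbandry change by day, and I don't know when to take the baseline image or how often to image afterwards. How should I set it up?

I'd take the baseline after a 48-hour fast, then image three and seven days later, which limits anaesthesia. Two days unfed darkens most cholesterol-fed livers, while one day adds few.

1. At 5 dpf, assign 90 larvae to 4% w/w cholesterol food and 30 to matched plain food. Keep about 30 per litre at 28°C, feeding twice and changing water daily.
2. At 12 dpf, after the morning meal, move both groups to clean, food-free water.
3. At 14 dpf, anaesthetise in buffered tricaine (about 160 mg/L). Photograph left side up in 3% methylcellulose at fixed exposure, within three minutes, then rinse and recover.
4. That day, select larvae with livers darker than the control range. Randomise 30 to plain food and about 15 back to cholesterol, which separates diet withdrawal from refeeding, and keep 15 plain-diet controls. House singly in 12-well plates with 4 mL each.
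5. From 14 to 21 dpf, feed twice daily, replace most of the water afterwards, and check welfare. Confirm they eat.
6. At 17 and 21 dpf, repeat the imaging before morning feeding, measure length and score blind. Compare groups within each day, since only the baseline follows a long fast.
7. At 21 dpf, euthanise by your approved method and fix for Oil Red O confirmation.

This needs half the cholesterol group to qualify, so request a second cross as backup, plus practice larvae and an optional extension to 28 dpf for slow clearance. Stocks vary, so use the practice larvae to check the timing and that fasted controls stay clear. List the fast, single housing, three anaesthetics (four if extended) and humane endpoints such as oedema, wasting or abnormal swimming.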